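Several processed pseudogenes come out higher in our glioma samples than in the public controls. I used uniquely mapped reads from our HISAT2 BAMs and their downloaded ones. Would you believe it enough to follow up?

Not yet. My first suspicion is that reads from the parent genes are landing on the pseudogenes more often in your BAMs. A processed pseudogene has no introns, so a read spanning a parent's exon junction can score better there and still count as unique. How often depends on the aligner, splice annotation, reference and read length. Aligning in chunks may contribute too. HISAT2 learns junctions as it runs, so a chunk may miss the spliced placement at the parent and call an ambiguous read unique.

Check the BAM headers and whether either pipeline split its FASTQs, then realign both sets from FASTQ, trimmed to the same length, with identical settings and known splice sites, in one HISAT2 run per sample. You can recover reads with samtools collate and samtools fastq. A few samples per group should show whether the difference collapses.

If it persists, consider genomic DNA contamination, which inflates intronless loci, and library differences, since ribosomal depletion retains host gene intronic RNA that can overlap a pseudogene. Compare intergenic and intronic read fractions, and look in IGV. Pileups at the parent's exon junctions suggest mismapping, while coverage continuing into the flanks suggests DNA or host transcription. Also check whether each pseudogene simply tracks its parent's expression.

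I'd follow up candidates with reads carrying several bases that distinguish them from the parent. Even then, disease is confounded with study, so confirm in tumours and controls extracted together, using DNase treatment, discriminating RT-qPCR primers and no-RT controls, and Sanger sequence the product.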